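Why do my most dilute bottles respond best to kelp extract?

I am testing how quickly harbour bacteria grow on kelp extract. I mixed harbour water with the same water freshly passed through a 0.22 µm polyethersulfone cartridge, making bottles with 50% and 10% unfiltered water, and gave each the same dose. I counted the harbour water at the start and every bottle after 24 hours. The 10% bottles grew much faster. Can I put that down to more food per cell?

The usual calculation multiplies the harbour count by the mixing fraction, which wrongly treats the filtrate as empty. Fresh coastal filtrate commonly keeps about a tenth of the prokaryotes, roughly 9-15% with polyethersulfone. Other membranes differ.

Recalculate each starting count as N₀ = N × [D + (1 − D) × f], where N is the harbour count, D is the unfiltered fraction and f is the fraction passing. With f = 0.12, your bottles began at 56% and 21% of N. Growth, ln(Nₜ/N₀)/t, therefore drops by about 0.1 per day in the 50% bottles and 0.7 in the 10% bottles. That could explain much of your difference.

The default rests on limited sampling, so try 0.09 and 0.15 too. Next time, measure f as the filtrate count divided by the harbour count, count every bottle at time zero, and incubate filtrate alone with extract.

The cells that pass are also smaller than average and taxonomically different. They supplied about half the starting population in your 10% bottles, so you are comparing different communities.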